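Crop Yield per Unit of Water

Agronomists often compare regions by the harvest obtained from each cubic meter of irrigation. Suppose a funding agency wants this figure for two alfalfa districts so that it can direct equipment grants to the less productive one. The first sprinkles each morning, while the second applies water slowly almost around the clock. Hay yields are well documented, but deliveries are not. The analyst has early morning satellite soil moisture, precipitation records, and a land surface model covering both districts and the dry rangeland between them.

The ranking depends on inferring each district's water under its own schedule. In a land surface model, concentrated applications can sustain higher mean moisture than the same depth supplied evenly. Reduced evaporation is the probable cause, although this is unconfirmed. The difference is therefore more than a matter of when the satellite passes.

As little as 0.01 cm³/cm³ can alter inferred irrigation by 20% or more. A uniform rate suits the second district but could overstate the first district's water by about half, lowering its apparent productivity by a third and misdirecting the grants.

Begin by sizing the effect locally, since research groups have not found it consistently and it varies with model, soil, climate, and equipment. Simulate one depth under each plausible schedule and average moisture at the observation times. Perturb the depth to obtain S = Δmoisture/Δirrigation. Then calculate

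irrigation error ≈ (moisture under actual schedule − moisture under assumed schedule)/S.

Build each district's true hours and days into its simulations. Where these are undocumented, carry several schedules through to a range of answers. Use the rangeland, if comparable, to check for offsets between model and observations. Rescaling the observations to unirrigated model climatology would remove the signal being sought.

Divide the season into windows of 16–24 days, as initial moisture tends to control windows shorter than about 10. Sample about 100 irrigation amounts for each. A prior stretching much further above the truth than below it biases estimates upward, especially in wet weather.

Weight each simulation by exp(−Σ(observed − simulated)²/(2σ²)), summing within the window, with σ denoting the observation error standard deviation. After normalization, irrigation is the weighted mean water input minus observed precipitation. Resampled states start the following window.

Finally, select the window length by recovering synthetic totals under correct and incorrect schedules. Inspect seasonal bias, which excellent weekly correlation can conceal. Only then divide yield by seasonal irrigation volume.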